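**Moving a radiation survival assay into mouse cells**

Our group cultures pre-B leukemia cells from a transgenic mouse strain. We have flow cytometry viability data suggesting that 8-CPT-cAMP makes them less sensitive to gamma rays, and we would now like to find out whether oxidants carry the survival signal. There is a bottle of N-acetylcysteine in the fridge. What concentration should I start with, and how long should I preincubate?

**Accepted answer**

I would start with a one-hour preincubation in 100 μM ascorbate instead. Human precursor B leukemia cells tolerate N-acetylcysteine alone but die heavily when 8-CPT-cAMP accompanies it, which falsely suggests that protection needs oxidants. No lower dose is established as safe.

Whether mouse cells react similarly is uncertain, so check yours. Keep cultures unirradiated for 24 hours with vehicle, scavenger, agonist or both. If both together are clearly deadlier than either alone, switch scavengers rather than subtracting the deaths. Then verify that oxidant levels fall before interpreting irradiated samples.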